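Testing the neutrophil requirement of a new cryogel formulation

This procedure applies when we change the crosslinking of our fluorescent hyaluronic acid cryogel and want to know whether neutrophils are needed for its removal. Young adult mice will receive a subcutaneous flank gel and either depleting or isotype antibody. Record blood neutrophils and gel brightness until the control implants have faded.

1. If degradation is unchanged, count neutrophils in and around both groups' implants, using mice reserved for day 1 and the control half-life. Local survival despite nearly complete blood depletion is established for one cryogel and regimen, so check each new formulation.
2. Include intracellular Ly6G. Surface staining misses antibody-coated cells. Confirm apparent absence with an independent marker throughout degradation.
3. If cells remain, image 30 μl gels for two months in gp91phox-deficient males aged 6–8 weeks. Match controls for sex, age and background, and normalize to day 3. Stalling shows that breakdown needs the oxidative burst.
4. Irradiate another group with 1000 cGy and supply syngeneic, lineage-depleted marrow. Collect implants on days 5, 16, 21 and 26, and nonirradiated controls on days 5 and 16. This relates the onset of breakdown to returning cells.
5. Do not name a cell from steps 3 and 4. Macrophages share the oxidase and are also reduced by irradiation.
6. Record neutrophils as dispensable if they were verifiably absent throughout normal breakdown. If they persisted, record their role as unresolved.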